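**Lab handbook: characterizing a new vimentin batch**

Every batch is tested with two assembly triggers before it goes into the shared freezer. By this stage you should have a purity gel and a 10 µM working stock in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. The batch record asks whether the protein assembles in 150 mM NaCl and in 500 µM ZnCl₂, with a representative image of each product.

1. Start the zinc reaction on the slide itself, using 5 µL each of stock and 1 mM ZnCl₂. Electron microscopy grids can look nearly empty despite extensive bundling, even after fixation.
2. Leave it under a coverslip for 15 minutes. Never rinse, blot or dry it, because you could lose or distort the product.
3. Scan broadly by differential interference contrast, since the bundles are long and thick.
4. Compare with 2.5 mM zinc as a positive control and protein-free zinc to exclude precipitate.
5. Negatively stain the NaCl sample, because light cannot resolve single filaments.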